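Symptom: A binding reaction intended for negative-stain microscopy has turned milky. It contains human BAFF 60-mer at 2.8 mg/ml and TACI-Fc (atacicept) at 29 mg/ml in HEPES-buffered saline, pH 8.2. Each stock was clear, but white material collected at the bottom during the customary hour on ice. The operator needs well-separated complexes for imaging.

Most people would spin out the solid or switch to monomeric TACI, assuming the bivalent receptor has permanently linked the particles. Discarding it can cost virtually all the complex.

Instead, bring a little of the suspension to room temperature. If it clears, pellet the remainder cold, keep the solid and dissolve it in room-temperature buffer. Purify by size exclusion without any further cooling, and check the early peak on grids for whole, coated 60-mers. Reserve dilution, extra receptor or a monovalent binder for samples that stay cloudy when warm.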